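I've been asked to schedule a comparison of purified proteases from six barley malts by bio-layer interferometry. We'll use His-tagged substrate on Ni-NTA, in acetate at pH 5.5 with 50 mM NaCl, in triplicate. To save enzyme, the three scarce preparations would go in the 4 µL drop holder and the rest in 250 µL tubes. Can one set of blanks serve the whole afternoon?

Before counting blanks, I notice that the samples differ sixtyfold in volume. Anything that a system releases builds up sooner in less liquid, and can change what happens next. Breast cancer cells left in old medium respond poorly to estradiol, probably because their own secretions have collected around them.

What my sensor releases is whole substrate, because the tag holds poorly in acid. In a tube it should wander off and be counted as digestion, while in a drop it probably finds the nickel again. The plentiful preparations would look too active, and neither replicates nor a shared blank would remove that bias.

The cells need their liquid refreshed, but I want the accumulation. At pH 5.5 in high-salt acetate-phosphate, tubes leach steadily and 4 µL drops show essentially no net loss. My buffer differs, so the first booking is a buffer-only drop, watched for the full measurement time. If it is level, all six preparations get the same treatment: 60 seconds of washing in a tube, 30 seconds in a fresh drop, then 4 µL of enzyme in its place. I'll spread shared blanks through the afternoon, all in drops.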